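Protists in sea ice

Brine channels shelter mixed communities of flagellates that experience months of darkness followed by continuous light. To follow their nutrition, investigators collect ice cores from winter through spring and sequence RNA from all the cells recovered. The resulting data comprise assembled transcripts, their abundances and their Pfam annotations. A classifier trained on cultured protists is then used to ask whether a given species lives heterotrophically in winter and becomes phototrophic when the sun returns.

The answer can be decided by the database used to sort transcripts into species. Transcripts without a close reference are left out, and the classifier reads their absence as a lack of expression. Neither good accuracy on cultures nor deeper sequencing accounts for this loss.

The analysis should therefore be run twice. Select two databases covering the species, supplement them with polar transcriptomes where necessary, and remember that shared sources make agreement less persuasive. Bin against each separately under identical settings. Best hits above 90% identity offer an unvalidated starting point. Scale the model's Pfam features with its training scaler, classify sufficiently complete profiles, and display both timelines together. A spring transition appearing in only one is unresolved.

Then add up each bin's transcripts per million by KEGG pathway. A move toward phototrophy should bring more photosynthesis and carbon fixation relative to digestion, fatty acid degradation and autophagy. A phototrophic call with scarcely any photosynthesis transcripts is doubtful even when unanimous. Only transitions passing both checks merit reporting as predictions, and winter feeding still requires direct measurement.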